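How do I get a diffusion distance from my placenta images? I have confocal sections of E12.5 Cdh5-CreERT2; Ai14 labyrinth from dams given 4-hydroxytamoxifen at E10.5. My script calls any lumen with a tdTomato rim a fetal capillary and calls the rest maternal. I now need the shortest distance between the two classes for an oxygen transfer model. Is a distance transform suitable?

Yes, but reclassify the lumens first, because maternal spaces also have red rims. Your pulse labels sinusoidal trophoblast giant cells and syncytiotrophoblast layer I (SynT-I) along with endothelium, leaving SynT-II unlabeled between them. Your script will therefore call some maternal spaces fetal and measure the wrong distances.

Costain for MCT1 (SynT-I) and MCT4 (SynT-II). Assign lumens on the MCT1 side to the mother and those on the MCT4 side to the fetus, confirming with Endomucin on adjacent sections. Then run the transform. The error's size is unknown, so compare both classifications.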